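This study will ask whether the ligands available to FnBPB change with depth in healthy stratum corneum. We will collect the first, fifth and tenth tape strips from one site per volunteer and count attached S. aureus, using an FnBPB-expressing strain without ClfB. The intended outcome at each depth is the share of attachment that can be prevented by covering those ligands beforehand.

The primary contrast will be ClfB N2N3 pretreatment against no pretreatment, within donor and depth. FnBPB's own N2N3 would be the conventional reagent, but on healthy corneocytes it fails to measurably inhibit a ClfB-negative strain expressing FnBPB from a multicopy plasmid, and reportedly produces clumps. Relying on it could make a ligand-rich layer look empty. The ClfB domain, which also binds loricrin, does inhibit that strain.

Whether this pattern holds at every depth needs checking. Each strip will therefore supply an untreated quarter and three quarters given 6 µM ClfB, FnBPB or nonbinding ClfA N2N3. An adhesin-negative strain on adjacent strips will show background. A blinded observer will record total counts and clumping.

We will calculate inhibition as 1 − (treated count / untreated count), without assigning it to loricrin, since ClfB has several ligands. FnBPB N2N3 results will be classed as inconclusive unless counts fall without clumps and ClfA has no effect. We will estimate the blockable share at depths where ClfB inhibits and ClfA does not, and mark the others unresolved.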